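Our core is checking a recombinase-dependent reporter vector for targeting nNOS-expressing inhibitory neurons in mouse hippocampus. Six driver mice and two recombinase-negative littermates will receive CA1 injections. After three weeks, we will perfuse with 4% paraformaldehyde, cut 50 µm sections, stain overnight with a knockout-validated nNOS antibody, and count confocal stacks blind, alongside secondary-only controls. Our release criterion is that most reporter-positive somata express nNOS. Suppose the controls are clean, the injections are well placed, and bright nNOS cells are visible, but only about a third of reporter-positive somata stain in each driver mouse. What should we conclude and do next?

A third falls short of our criterion, but we need to know what the unstained cells are before blaming the vector. Clean recombinase-negative littermates argue against independent leak, although two animals cannot exclude rare events. Placement is good, and the agreement across six mice makes a single bad perfusion unlikely. Transient developmental expression is also a poor explanation, since the reporter only met recombinase after injection.

The bright cells reassure us less than we might like. Knockout validation shows that the antibody's signal is specific, without showing that it finds every expressing cell. Hippocampal interneurons vary widely in nNOS content, and aldehyde fixation can mask weak staining while sparing the brightest somata. Overnight incubation may also leave the middle of a 50 µm section understained, while the reporter is visible throughout.

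We should also consider where the protein ends up. A neuron can transcribe Nos1 and send much of the enzyme into its processes, leaving little in the soma we score. Meanwhile, a little recombinase permanently switches on a strong reporter. CA1 pyramidal cells matter here because they can express low levels of nNOS, much of it at synapses. Our unstained cells could therefore be correctly targeted interneurons, excitatory cells that faithfully report Nos1, or true ectopic recombinants. We suspect underdetection contributes, but we cannot say how much, and better staining alone could pass a vector that labels the wrong cell class.

We will hold release and record specificity as unresolved. In the existing stacks, we will score colabeling by depth and layer, looking for central loss of staining and concentration in the pyramidal layer. On remaining sections, we will run in situ hybridization for Nos1 and Gad1 with reporter detection. If most reporter cells contain both transcripts, we will release on that documented basis. If most lack either, this driver and vector combination fails for our purpose.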